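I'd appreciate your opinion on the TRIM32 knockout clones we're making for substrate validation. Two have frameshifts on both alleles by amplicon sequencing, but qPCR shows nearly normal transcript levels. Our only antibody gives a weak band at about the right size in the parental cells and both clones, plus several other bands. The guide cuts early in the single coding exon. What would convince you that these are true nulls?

I'd be convinced by loss of TRIM32 peptides on targeted mass spectrometry, together with a genotype that accounts for every allele. Your clones may well be nulls already. Normal transcript is expected because a stop in the final coding exon generally escapes nonsense-mediated decay, and that weak band could easily be nonspecific.

The main risk with an early cut is translation restarting downstream. A product lacking the N-terminal RING could still bind substrates, so look for in-frame methionines after the cut. Ask the core to monitor three or four unique peptides downstream, including the NHL repeats, with a dilution series of parental lysate to establish the detection limit.

The other possibility is an intact allele missed by your PCR, or contaminating wild-type cells. Check the reads for minor in-frame alleles and sequence a longer amplicon of a few kilobases with new primers.

The quickest test meanwhile is TRIM32 siRNA in the parent and both clones for 72 hours, with knockdown confirmed by qPCR and an overexpression lane as a marker. A band that never fades is background, whereas one that fades in the clones means residual protein.

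If protein remains, or you can't detect it even in the parent, delete the whole coding region with two guides. For substrate validation, I'd want the same effect in both clones, rescued by wild-type TRIM32 but not a RING mutant.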